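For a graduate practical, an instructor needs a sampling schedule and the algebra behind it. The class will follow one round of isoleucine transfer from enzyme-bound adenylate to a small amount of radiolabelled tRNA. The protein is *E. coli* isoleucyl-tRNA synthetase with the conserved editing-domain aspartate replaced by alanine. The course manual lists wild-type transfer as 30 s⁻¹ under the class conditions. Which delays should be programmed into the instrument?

The telling detail is that this is the *E. coli* enzyme in a single turnover. Losing the aspartate can slow transfer about threefold in a eukaryote-like bacterial orthologue, which would call for longer delays. In the *E. coli* protein, slowing appears only under multiple turnover, so the wild-type rate is the right starting point.

Because the adenylate is preformed and the enzyme is in excess, product release does not enter the rate. The completed fraction f grows in proportion to what remains:

df/dt = k(1 − f), so f = 1 − exp(−kt) and t = −ln(1 − f)/k.

Setting f = 0.5 gives a half-life of 23 ms. To catch the reaction at about 16, 29, 50, 75 and 94 percent completion, program 6, 12, 23, 46 and 92 ms. Include a background sample and an endpoint near 1 s.

Have the class fit y = y₀ + A(1 − exp(−kt)), verify the plateau, and repeat with doubled enzyme. An unchanged k shows that binding is not limiting.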